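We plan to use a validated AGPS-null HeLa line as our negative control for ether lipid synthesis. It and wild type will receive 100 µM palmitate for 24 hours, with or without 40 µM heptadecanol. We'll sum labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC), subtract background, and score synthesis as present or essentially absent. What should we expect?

Adding two classes together can mislead when a treatment affects them unequally, because the total conceals what each did. Palmitate is such a treatment. It markedly lowers labeled ether PC in wild type, and in cells lacking peroxisomal beta-oxidation it restores PE alone. Anyone measuring that rescue needs background-subtracted PE(O-39:7), with PC(O-37:4) reported separately.

Your wild-type total will probably be lowered too. To change your call, though, palmitate would have to erase that signal or create one in the knockout. Wild-type PE falls only slightly, and without AGPS, the enzyme that forms the ether bond, neither class can be made whatever fatty acid you supply.

Expect clear incorporation in wild type and almost none in the knockout. Score the background-subtracted sum just as you intended.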